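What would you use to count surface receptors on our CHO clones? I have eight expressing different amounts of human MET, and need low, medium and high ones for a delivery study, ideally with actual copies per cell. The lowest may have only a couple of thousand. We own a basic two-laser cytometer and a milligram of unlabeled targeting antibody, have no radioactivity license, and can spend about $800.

I'd use indirect flow cytometry with calibration beads. For a mouse IgG, QIFIKIT covers roughly your range, though get a quote first. For a human antibody, I'd buy a PE anti-MET antibody, ideally a 1:1 conjugate, and BD Quantibrite PE beads, which together should be near or under budget. PE is bright enough for a couple of thousand copies.

1. Detach all eight clones and parental CHO with EDTA, since trypsin can clip MET.
2. Titrate antibody on the highest expresser, from about 0.1 to 30 µg/mL, to find saturation.
3. Stain 200,000 cells for 45 minutes on ice to prevent internalization, and include a viability dye. With QIFIKIT, stain beads and cells with the same secondary, choosing PE if FITC is too dim.
4. Run beads and cells at identical settings, convert fluorescence to antibodies bound, and subtract parental background. If parental cells stain above an isotype control, the antibody may recognize hamster MET, and subtracting that would undercount binding sites on your lowest clone. In that case, use each clone's own background: an isotype for QIFIKIT, or cells preblocked with excess unlabeled antibody against the same epitope for direct PE staining.
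5. Pick clones about five to tenfold apart with narrow, single peaks, and repeat on two more days.

Report antibodies bound per cell, since bivalent binding can undercount receptors by up to twofold. If you need your own antibody's epitope, label 100 µg with a PE kit, accepting a less certain labeling ratio. Freeze the chosen clones early and recount during the study, because CHO expression drifts.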